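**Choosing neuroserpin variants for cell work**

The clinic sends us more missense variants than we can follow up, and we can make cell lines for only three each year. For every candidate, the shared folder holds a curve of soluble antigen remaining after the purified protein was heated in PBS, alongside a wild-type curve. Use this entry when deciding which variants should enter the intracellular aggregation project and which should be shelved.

1. Do not shelve a variant because its PBS curve looks normal. The crowded cell interior promotes self-association, so a dilute assay may miss exactly the candidates this project needs.
2. Retest the candidates and wild type at 250 μg/ml, both with and without 30% (w/v) Ficoll 70. Ficoll imitates crowding and may shift wild type too, so each medium needs its own reference.
3. Heat triplicates for two hours across the transition. Chill, dilute to a common low Ficoll level, centrifuge and assay against matched standards. The dilution stops slow pelleting from passing for stability.
4. Scale the readings to matching 4°C controls and fit the midpoints. Calculate variant minus wild type in each medium, and the change in that gap, with confidence intervals. This separates selective defects from general Ficoll effects.
5. Shortlist variants with a clear deficit in either medium, including those that fail only in Ficoll.
6. Mark the others as unresolved. This approach has little validation as a predictor, and only cell work can test folding during synthesis.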